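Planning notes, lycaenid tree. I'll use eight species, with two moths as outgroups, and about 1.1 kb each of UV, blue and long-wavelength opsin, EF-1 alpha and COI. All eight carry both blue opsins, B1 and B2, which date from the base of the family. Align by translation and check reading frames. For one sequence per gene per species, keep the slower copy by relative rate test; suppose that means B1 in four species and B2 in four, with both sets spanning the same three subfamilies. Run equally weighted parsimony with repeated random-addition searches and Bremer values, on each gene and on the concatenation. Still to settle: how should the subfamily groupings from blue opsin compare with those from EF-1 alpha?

They should disagree. Blue opsin should split the eight species into a B1 group and a B2 group, each containing members of all three subfamilies, while EF-1 alpha should recover the subfamilies as far as its signal allows.

The duplication predates the subfamilies, so B1 sequences from different subfamilies are more closely related than B1 and B2 from the same one. Choosing the slower copy therefore mixes paralogues, and the deepest ingroup split will record the duplication. Subfamily relationships may appear twice, once within each copy. The split could have high Bremer support, since it reflects real gene history, and neither reading-frame checks nor more searches will remove it.

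In the concatenation, blue opsin will pull against the other four genes, lowering support and possibly changing the branching order. Change the selection rule: build a tree of all sixteen blue sequences to confirm copy identity, then enter B1 and B2 as separate partitions, or use the same copy throughout. Only then compare the groupings with EF-1 alpha.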